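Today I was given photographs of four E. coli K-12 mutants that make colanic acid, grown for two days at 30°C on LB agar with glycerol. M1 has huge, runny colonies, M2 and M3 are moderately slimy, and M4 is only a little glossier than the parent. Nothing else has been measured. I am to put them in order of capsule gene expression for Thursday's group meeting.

I have to report the order as undetermined. Sliminess can mainly reflect how much polymer is shed, so M4 could be keeping its capsule anchored while expressing the genes far more strongly than M1. That is only a possibility, so I cannot reverse the order either. I will describe the colonies and propose RT-qPCR of *wza*, normalized to 16S rRNA and then the parent, in matching medium at 30°C. Before harvesting, I must look for cloudy supernatants, because cells with anchored capsule can resist pelleting and get poured away.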